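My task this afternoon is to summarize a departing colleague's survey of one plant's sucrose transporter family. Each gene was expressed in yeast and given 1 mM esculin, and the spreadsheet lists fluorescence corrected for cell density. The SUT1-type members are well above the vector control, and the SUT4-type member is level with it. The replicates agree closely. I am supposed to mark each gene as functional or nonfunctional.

A quick "nonfunctional" could mislabel a working SUT4. With low affinity, it may import too little at 1 mM to show above background at all, even while its high-affinity relatives shine. I will leave that entry open and repeat it at 8 mM, pH 5, alongside identically treated vector cells. I will trust a signal if 20 mM sucrose cuts it appreciably more than glucose or sorbitol. Labs disagree on how well this works, so I will check lower concentrations too. Continued silence would send me to radiolabelled sucrose.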